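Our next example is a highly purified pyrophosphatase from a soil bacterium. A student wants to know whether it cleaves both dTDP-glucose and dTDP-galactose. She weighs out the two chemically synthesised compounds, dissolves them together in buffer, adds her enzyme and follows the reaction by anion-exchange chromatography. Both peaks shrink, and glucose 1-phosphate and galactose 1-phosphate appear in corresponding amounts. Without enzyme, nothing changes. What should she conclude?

She should conclude that it cleaves both.

You may remember that two shrinking peaks can mislead us, so let us recall when that happens. Someone makes a mixture of isomers with an epimerase and trusts ultrafiltration to take the epimerase away. If a little activity gets through, it keeps replacing whichever isomer is being consumed, at the expense of the others. An enzyme with one substrate then appears to have several. In that setting, you would add fresh starting isomer to the filtrate and see whether it epimerised.

Now look at where her mixture came from. She weighed out two synthetic compounds. No epimerase was ever added, so there is none to carry over, and she has no filtrate to test. These compounds do not interconvert by themselves in ordinary buffer, and nothing here suggests that her purified enzyme interconverts them. Each loss also has its own matching product, while the blank rules out simple decay.

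The ordinary reading therefore stands. She reports both compounds as substrates and moves on to measuring their kinetics.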